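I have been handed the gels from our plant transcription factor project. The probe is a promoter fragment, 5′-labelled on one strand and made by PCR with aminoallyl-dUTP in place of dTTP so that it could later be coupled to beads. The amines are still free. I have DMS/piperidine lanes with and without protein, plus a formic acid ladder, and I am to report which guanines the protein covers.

My first instinct is to skip the former thymine positions, but aminoallyl-dU cleaves in both reactions. I would end up giving its bands to guanines and sliding the footprint toward the 3′ end. So I will mark every modified position on the sequence, then match the ladder to A, G and aminoallyl-dU, and the DMS lanes to G and aminoallyl-dU. Only true guanines will get protection scores. Evidence for this cleavage is slim, so I should also probe a dTTP-made fragment, where the extra bands ought to disappear.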